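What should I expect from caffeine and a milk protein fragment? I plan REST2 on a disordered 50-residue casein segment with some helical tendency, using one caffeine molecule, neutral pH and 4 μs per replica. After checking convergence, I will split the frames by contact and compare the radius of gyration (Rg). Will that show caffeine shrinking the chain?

Best answer: Both of your groups come from one pool, divided by an event that may itself depend on size. Unless sampling is complete, removing one sort from a pool can skew what remains. If caffeine prefers compact shapes, your contact-free frames will be too open, and you will see "shrinkage" even if the chain is no smaller than it is alone.

I can only suspect this for casein, where even the direction might differ. But in another disordered protein of similar length, the unbound set can be around 1 Å too expanded, probably for that reason. Convergence checks can miss the offset, and it can make up the whole gap.

To find out, simulate the segment without caffeine, keeping the force field, box, ladder and length. Compare both of your groups with that run. If the unbound mismatch rivals the bound–unbound gap, the gap is no evidence of compaction. Take caffeine's effect from bound minus caffeine-free Rg. Even if that is zero within error, plot Rg against helicity, because compact helical conformations may still have gained weight.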